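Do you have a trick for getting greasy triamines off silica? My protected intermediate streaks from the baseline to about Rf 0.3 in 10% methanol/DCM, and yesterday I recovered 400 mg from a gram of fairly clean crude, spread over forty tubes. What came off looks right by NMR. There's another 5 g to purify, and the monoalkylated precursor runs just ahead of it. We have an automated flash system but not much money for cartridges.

Put ammonia in the eluent, because your missing material is probably stuck on acidic silica. Make a stock of 10:1 methanol/concentrated aqueous ammonia and run TLC with 5 to 15% of it in DCM, aiming for an Rf near 0.25. If you still have yesterday's column, flush it with 20% stock to recover more.

For the 5 g, try 500 mg first, then use an 80 to 120 g plain silica cartridge, or refill an empty one. Equilibrate with five column volumes of 2% stock in DCM, load the free base in minimal DCM, and ramp to 15% over about 20 volumes, holding when the precursor appears. Flush the ammonia out of the instrument afterwards.

If the two still overlap, treat the crude with acetic anhydride in DCM, about 2 equiv relative to the precursor, provided your product has no free NH or OH. The precursor becomes a less basic amide that should separate more easily, although you give up recycling it directly.

The cheap fallback is hand-packed basic alumina with ethyl acetate/heptane, adding a little methanol if needed. If you buy anything, get one amine-bonded cartridge, which can be reused many times.

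Dissolve the pooled product in DCM, dry it over sodium sulfate and filter before weighing, to remove water and silica fines.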